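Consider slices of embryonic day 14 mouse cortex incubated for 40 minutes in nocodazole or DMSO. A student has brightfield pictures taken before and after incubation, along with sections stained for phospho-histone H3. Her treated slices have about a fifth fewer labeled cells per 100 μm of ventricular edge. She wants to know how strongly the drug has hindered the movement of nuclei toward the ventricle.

A density falls when its denominator grows. Progenitors need microtubules to stay tall and narrow, and without them the wall thins and the endfeet spread. A ventricular edge that becomes 1.2–1.3 times longer carries about 20% fewer mitoses per unit length, enough to explain her whole result. Not every laboratory finds such spreading, so she must measure it herself.

She should trace the curved edge between identical landmarks in each pair of pictures, following the plane of sectioning. Fixed-width windows would conceal any change. She then calculates:

**s = (treated after/before length) / (DMSO after/before length)**

**Corrected treated density = raw treated density × s**

If s were 1.25, a density at 80% of control would become 100%, leaving no deficit to explain.

Wall thinning and larger ZO-1 outlines help confirm spreading. If outline areas show equal expansion across the section plane, sections of fixed thickness require s², and a deficit may become an excess.

She should present both densities and s, including its uncertainty. Any surviving deficit is compatible with impaired migration, but counting blocked arrivals takes live tracking because nocodazole can also prolong mitosis.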